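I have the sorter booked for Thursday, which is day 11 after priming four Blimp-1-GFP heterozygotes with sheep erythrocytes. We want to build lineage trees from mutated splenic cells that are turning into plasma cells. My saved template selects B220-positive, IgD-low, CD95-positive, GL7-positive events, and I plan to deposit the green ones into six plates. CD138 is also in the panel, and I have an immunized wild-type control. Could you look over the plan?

Take the GL7 requirement out of your parent gate. That marker seems to fade during plasma cell differentiation, so your trees would lack a mutated, more advanced population. You still need GL7 on Thursday, though, because its meaning depends on how green a cell is.

1. Display your B220-positive, IgD-low, CD95-positive events as GL7 versus GFP.
2. Let the wild-type germinal center cells define GFP-negative. Start "bright" roughly where CD138 becomes common.
3. Fill your plates from three regions: GL7-positive dim, GL7-positive bright, and GL7-low or negative bright.
4. Leave out GL7-negative dim events, which are largely germline and probably extrafollicular. Also omit the B220-intermediate, CD138-positive plasma cell cluster, which carries few mutations at this stage.
5. Sort into lysis buffer with indexing on. Recorded B220, CD95 and CD138 levels will help resolve cells bordering that cluster.

These gates rest on little data, so reserve wells for both rejected populations. Add follicular cells to measure error and GFP-negative germinal center cells as a mutated reference, then confirm which fractions really are mutated.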